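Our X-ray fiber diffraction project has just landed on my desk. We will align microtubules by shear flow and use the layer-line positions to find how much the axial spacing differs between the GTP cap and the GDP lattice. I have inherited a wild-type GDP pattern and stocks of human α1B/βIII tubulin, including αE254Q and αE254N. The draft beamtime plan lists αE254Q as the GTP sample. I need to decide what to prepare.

Diffraction will faithfully measure whichever lattice I supply, and pure αE254Q probably has only half the cap's expansion. It also curves and assembles too quickly, so changing instruments won't rescue it.

I'll start from 20% Q and 80% N instead. Under the light microscope, I'll scan 5–30% Q at constant total tubulin in our diffraction buffer and keep the ratio that grows straight at wild-type speed. Nucleation, persistence length and protofilament number will be my independent checks. That blend goes into the beam undecorated, and I'll report its spacing as a mimic's.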